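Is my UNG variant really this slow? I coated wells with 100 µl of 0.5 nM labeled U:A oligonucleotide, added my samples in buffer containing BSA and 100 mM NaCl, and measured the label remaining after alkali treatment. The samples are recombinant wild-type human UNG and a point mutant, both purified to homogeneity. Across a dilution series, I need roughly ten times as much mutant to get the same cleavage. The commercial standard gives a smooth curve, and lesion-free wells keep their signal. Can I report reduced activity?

Best answer: Yes, your reading is reasonable. Weak cleavage on these plates can mislead when the sample is crude nuclear extract. Extract brings in many DNA-binding proteins, which probably cover the small amount of substrate unless competitor DNA is present to occupy them. Your samples are purified to homogeneity, so those proteins are absent and you have no reason to repeat the work with competitor.

Analyze the plate as usual. Fit the retained signal from the standards to y = A·exp(−Bx) + C, where x is activity, C is the plateau, and A and B are fitted constants. Convert each sample reading with x = −ln[(y − C)/A]/B. Leave out wells near the plateau, where small signal errors become large activity errors.

Then plot activity against protein mass for each enzyme, and divide the mutant slope by the wild-type slope over the proportional range. Report that ratio with its uncertainty from your replicates. From your description, the mutant preparation has about a tenth of wild-type activity on U:A under these conditions.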